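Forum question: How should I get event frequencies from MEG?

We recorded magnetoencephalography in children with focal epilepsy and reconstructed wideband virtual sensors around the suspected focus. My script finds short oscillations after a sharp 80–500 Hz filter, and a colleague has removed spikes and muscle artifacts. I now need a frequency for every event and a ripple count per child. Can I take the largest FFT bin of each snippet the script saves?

Best answer: Go back to the unfiltered virtual sensors. A short 70 Hz burst spreads energy above 80 Hz, so it can trigger your script however sharp the filter, and its filtered snippet will resemble a ripple.

Take a time-frequency transform of one unfiltered second around each detection. At the event's envelope maximum, look for a distinct peak from about 60 to 500 Hz, handling any line noise first. Count peaks under 80 Hz separately as gamma. Intracranially these can be roughly a fifth of events; check your own fraction for MEG.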